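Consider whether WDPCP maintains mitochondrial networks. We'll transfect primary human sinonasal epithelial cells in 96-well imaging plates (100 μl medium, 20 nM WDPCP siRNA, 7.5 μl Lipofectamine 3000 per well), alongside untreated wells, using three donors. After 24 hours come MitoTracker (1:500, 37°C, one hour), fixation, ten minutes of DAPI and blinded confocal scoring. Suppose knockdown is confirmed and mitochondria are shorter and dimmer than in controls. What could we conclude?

We first need to ask what differs between the two sets of wells. One has lost WDPCP, but it has also received cationic lipid and double-stranded RNA, while the other has received neither. To credit the change to WDPCP, we would need the transfection itself to leave mitochondria essentially undisturbed.

The siRNA concentration of 20 nM is ordinary, but the lipid dose is not. A well of a 96-well plate normally takes roughly 0.15 to 0.3 μl of Lipofectamine 3000. Our 7.5 μl is an amount for a six-well plate, about 25 to 50 times too much, and makes up around 7% of the medium. At that level we should expect membrane damage and considerable death in primary epithelial cells within 24 hours. Stressed cells fragment their mitochondria and lose membrane potential, which reduces uptake of the usual fixable MitoTracker dyes. The reagent alone would therefore be likely to give us shorter, dimmer mitochondria.

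Our other safeguards cannot separate these explanations. Confirming knockdown tells us that WDPCP fell, without telling us that its fall caused the change. Three donors would reproduce the toxicity three times, and blinded scoring would faithfully record it.

We should titrate the lipid down to a dose that preserves viability, then compare WDPCP siRNA with a non-targeting siRNA delivered identically, keeping lipid-only and untreated wells to reveal any effect of delivery. Our DAPI images can show cell loss and condensed nuclei. If the phenotype persists against the matched control, a second independent siRNA or rescue with siRNA-resistant WDPCP would tie it to the gene.

From the experiment as designed, we could conclude only that the transfection treatment disturbed the mitochondria, most likely through lipid toxicity. We could not say whether WDPCP maintains the network.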